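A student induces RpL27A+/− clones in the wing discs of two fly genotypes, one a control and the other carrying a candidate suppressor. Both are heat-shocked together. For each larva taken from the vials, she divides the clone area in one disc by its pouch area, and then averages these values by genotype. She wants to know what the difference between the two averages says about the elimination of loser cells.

Each disc comes from a male, with mean coverage M, or a female, with substantially higher mean F. A sample with male fraction p therefore averages pM + (1 − p)F. Even if the suppressor does nothing, samples 1 and 2 differ by (p₂ − p₁)(F − M). Sexing larvae and comparing within one sex makes this term zero.

Coverage also reflects growth as well as death: M lies below F without detectably different border apoptosis. To assess elimination, she must separately count the apoptotic fraction of losers within about 8 µm of winners.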